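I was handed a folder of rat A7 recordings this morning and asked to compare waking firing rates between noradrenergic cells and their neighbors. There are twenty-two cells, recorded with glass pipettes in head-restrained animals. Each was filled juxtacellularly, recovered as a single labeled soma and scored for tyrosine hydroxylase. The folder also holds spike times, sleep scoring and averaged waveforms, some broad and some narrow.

My first question is where the group labels will come from. If I had to infer them from waveforms, I would distrust width, because an ordinary spike can be stretched until it looks broad. I would also distrust the notch, which putative noradrenergic cells often lack. In that case I would divide onset-to-trough time by onset-to-zero-crossing time and take values above about 1.7 as candidates.

Here, though, every recorded cell was itself filled and stained. Its identity does not depend on its spike, so overlapping widths cannot put it in the wrong group. I can do the usual comparison.

First, I will match each recording to its recovered soma and confirm the location. Tyrosine hydroxylase-positive cells in A7 go into the noradrenergic group, and negative cells go into the neighbor group. A positive cell stays in its group even if its spike is narrow and smooth.

Second, I will check that isolation remained stable, and use only activity recorded before the labeling current was applied, since filling a cell alters its firing.

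Third, I will select waking epochs by the same rule for all cells. Each rate is the number of spikes in those epochs divided by their total duration in seconds.

Fourth, I will plot every cell's rate by group, marking which rat it came from. I will estimate the difference with a confidence interval, allowing for cells that share an animal.

Finally, I will report the numbers of cells and rats in each group and state that identity came from staining the recorded neurons. With this few cells the interval may be wide, and I should say so. The waveforms can appear as illustrations, but I have no reason to screen them.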